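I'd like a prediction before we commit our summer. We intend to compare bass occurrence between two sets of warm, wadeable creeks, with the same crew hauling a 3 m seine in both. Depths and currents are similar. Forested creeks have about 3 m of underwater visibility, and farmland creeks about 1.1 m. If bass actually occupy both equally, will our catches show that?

Differences in crew skill would be the standard objection, but you are using the same people throughout.

Your groups do differ in a background condition that the method is assumed to ignore. If that condition affects detection, identical effort can manufacture a difference between identical populations. Here the condition is clarity, and seines detect fewer fish as it declines. Expect bass to appear less widespread in farmland creeks, inviting a false conclusion about land use. You will also miss occupied reaches in both sets, probably because bass evade the net.

Since netting doesn't escape the clarity penalty, choose the more sensitive method. Snorkeling tends to outperform a small seine for bass even near 1 m visibility. Survey 100 to 200 m per reach, upstream at about 2 m per minute, at least twice. Snorkelers also lose detections in haze, so measure visibility every time and include it, with depth, velocity and temperature, in the detection part of an occupancy model.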